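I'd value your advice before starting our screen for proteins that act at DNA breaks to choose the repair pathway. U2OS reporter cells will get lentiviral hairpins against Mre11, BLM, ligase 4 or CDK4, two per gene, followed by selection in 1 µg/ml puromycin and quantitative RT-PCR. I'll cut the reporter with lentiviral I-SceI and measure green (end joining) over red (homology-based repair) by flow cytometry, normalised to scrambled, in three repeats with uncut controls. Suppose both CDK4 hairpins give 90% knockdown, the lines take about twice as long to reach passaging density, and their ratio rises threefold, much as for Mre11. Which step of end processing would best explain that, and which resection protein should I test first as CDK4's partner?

Before choosing a partner, consider how much of that shift the slower growth could explain. Homology-based repair is largely confined to S and G2, whereas end joining also operates in G1. CDK4 drives passage through G1, and U2OS cells retain Rb, so its loss should mainly lengthen that phase.

As a rough estimate, take a 24-hour cycle with 10 hours in G1 and 14 in S/G2. If it stretches to 48 hours through G1 alone, the share of time in S/G2 falls from about 60% to 30%. Red events could halve while green events hold steady or rise by half, increasing your ratio two- to threefold. That is essentially your whole effect. Waiting longer won't reliably compensate, because a break cut in G1 can be mutagenically joined within hours, destroying the site before S phase arrives.

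Two concordant hairpins argue against off-target effects, but both would lengthen G1. Scrambled and uncut controls don't correct for this, and resembling Mre11 in a ratio doesn't establish a shared mechanism.

I therefore wouldn't assign a processing step or test a partner yet, since the likeliest explanation is that fewer cells are in S/G2. Measure EdU incorporation and DNA content during the cutting window, examine green and red frequencies separately, and see whether a comparable G1 delay from p27 expression reproduces the shift. Then score damage-induced RPA and RAD51 foci specifically in S/G2 cells. Only a defect that persists among phase-matched cells would justify pursuing CDK4 as a resection factor.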